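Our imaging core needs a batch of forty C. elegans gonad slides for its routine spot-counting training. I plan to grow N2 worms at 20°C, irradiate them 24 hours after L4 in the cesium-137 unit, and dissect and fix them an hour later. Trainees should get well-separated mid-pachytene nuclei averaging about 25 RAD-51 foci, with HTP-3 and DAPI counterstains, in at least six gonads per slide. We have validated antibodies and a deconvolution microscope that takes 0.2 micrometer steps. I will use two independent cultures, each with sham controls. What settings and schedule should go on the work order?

The setting I still need is the dose. Unirradiated mid-pachytene nuclei already carry a handful of RAD-51 foci from meiotic breaks, so I need about twenty more. Assuming one to two visible foci per gray at one hour, that suggests 10 to 20 Gy, although my estimate could be off twofold. Overshooting risks merging spots along the axes, which would spoil a counting exercise, and two cultures given the same wrong dose would fail together.

Radiation also arrests mitotic germ cells and triggers apoptosis, but the arrest is distal and the deaths come later, in late pachytene, so neither should disturb my scoring zone. RAD-51 will still be loading at one hour, however. If I irradiate everything together and dissect forty slides in sequence, counts could drift considerably across the batch.

Fixation can mask epitopes, but the validated staining protocol should cover that. Bright HTP-3 could bleed into the spot channel, which is unlikely with the usual green and far-red pairing. Steps of 0.2 micrometers should sample 25 foci adequately in a nucleus about four micrometers wide, with occasional overlaps.

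My work order will specify picking L4s on day one, holding them at 20°C, irradiating 24 hours later and fixing at 60 minutes, followed by overnight primary antibodies and then secondaries and mounting on day three. I will first run one slide each at 0, 10, 20 and 40 Gy, using the current source calibration, and interpolate the dose giving 25 separable foci. Production will be twenty slides per culture plus shams, with about ten worms per slide to secure six gonads, irradiated in staggered groups so each is fixed within five minutes of the hour. Imaging will use unsaturated, deconvolved 0.2 micrometer stacks through whole nuclei, with RAD-51 in green and HTP-3 in far red.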